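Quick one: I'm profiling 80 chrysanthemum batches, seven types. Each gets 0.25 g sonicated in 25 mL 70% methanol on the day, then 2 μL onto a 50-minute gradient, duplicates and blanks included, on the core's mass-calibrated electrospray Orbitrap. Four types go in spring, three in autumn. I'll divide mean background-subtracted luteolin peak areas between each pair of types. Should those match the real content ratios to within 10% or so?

Your ratios rely on a given amount of luteolin producing the same peak area whenever it is injected. Within one campaign, that is a manageable assumption. Forty or so batches in duplicate on a 50-minute gradient take roughly three days, during which electrospray response might drift by roughly 5–15%. If you interleave the types, that mostly averages out of the means, whereas running them in blocks would build it into the ratios.

The gap between spring and autumn is the larger problem. Over those months the source will be fouled and cleaned, the spray needle moved or replaced, and the column and solvents changed. Shifts in absolute response of tens of percent, or even twofold, would be unsurprising. Mass calibration fixes the m/z scale without fixing sensitivity, blanks correct only background, and duplicates share the same bias. Because each type is run in only one season, the shift is indistinguishable from a difference between types. If autumn response were 30% lower, two types with identical content would give a spring-to-autumn ratio of about 1.43.

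So no, you shouldn't expect 10% agreement across the board. The nine within-season ratios could come close with interleaved injections and comparable ion suppression, but the twelve cross-season ratios will all carry the same unknown factor, quite likely larger than your tolerance. Run a fresh luteolin calibration curve in each campaign and divide concentrations instead of areas. Add an internal standard, ideally isotope-labelled luteolin, which also corrects for suppression differences between types, and extract aliquots of one pooled powder, stored dry and frozen, in both seasons, injecting it every ten runs or so. Alternatively, store the spring material and run all seven types in one randomised sequence with that pooled control.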